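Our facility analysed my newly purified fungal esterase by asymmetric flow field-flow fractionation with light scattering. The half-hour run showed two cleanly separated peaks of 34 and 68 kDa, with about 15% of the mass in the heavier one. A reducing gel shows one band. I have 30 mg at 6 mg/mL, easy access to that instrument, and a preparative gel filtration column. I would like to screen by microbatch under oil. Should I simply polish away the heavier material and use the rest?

Treat the heavier material as a second crystallization candidate. Its mass fits a dimer, and clean separation in the flow channel means the same as it would on a column: any exchange is slow relative to the run. Your measurement also came early. After several days at 4 °C, the dimer might outweigh the monomer and supply a full screen.

First, refrigerate 10 to 15 mg at its present concentration, since dilution pushes towards monomer. Put the balance through gel filtration, keep the peaks apart and reject the fractions between them. Set microbatch drops immediately, and flash-freeze the excess in small tubes.

Next, submit the refrigerated sample every day for at least three days, with the same concentration, injection volume and focusing settings. Calculate D/(M + D), where D and M are the dimer and monomer areas. Use the UV trace, because raw scattering overweights the dimer. Run reduced and unreduced gel samples to detect cleavage or disulfide bonding.

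When the value flattens, separate that sample preparatively. Do so earlier if recovery falls or aggregates accumulate, remembering that these normally elute late in your flow channel. Ageing is not worth continuing if the ratio stays put or the esterase degrades.

Get the oil and screens ready before loading the column, because the final separation should lead directly into dispensing. Concentrate both pools to the same mg/mL and give them identical conditions at one temperature.

Then analyse each pool after one day and after three. If both drift back to mixtures, resist combining them. That drift means a form that crystallizes may do so only briefly after isolation. Use fresh fractions or immediately frozen portions thereafter, and verify one after thawing.

Finally, note the species and its age on every plate, watch the plates for months, and answer a failed repeat with a fresh separation first. This advice rests on sparse, qualitative evidence, and your esterase may prefer its monomer, which is why both get screened.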